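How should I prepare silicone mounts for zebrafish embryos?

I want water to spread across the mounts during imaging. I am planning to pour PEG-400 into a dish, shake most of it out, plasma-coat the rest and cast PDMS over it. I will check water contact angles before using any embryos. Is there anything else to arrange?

**Best answer:** Replace the shake with an hour of draining under vacuum. Quickly emptied dishes holding more than about 50 μm of PEG grow incomplete skins, so water still beads on the silicone. Prop the dish mouth down at about 35°, and finish with at most 3.4 mg/cm² by weight, roughly 30 μm. Follow with about 200 nm of ethylene plasma polymer, using argon plasma before and after. This gives strong wetting with water, though you will need to check embryo compatibility separately. Make your first mounts that way and use them within a week.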